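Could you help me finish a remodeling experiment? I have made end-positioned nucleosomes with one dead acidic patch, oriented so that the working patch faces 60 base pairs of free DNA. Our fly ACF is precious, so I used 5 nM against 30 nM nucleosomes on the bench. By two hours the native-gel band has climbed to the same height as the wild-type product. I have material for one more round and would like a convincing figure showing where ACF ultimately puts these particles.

Spend that round on a much longer course and one small reaction with excess ACF. Your octamers should keep moving toward their working patch, so I expect the band to come back down. At your enzyme ratio, that descent could take overnight to several days.

1. Repeat the 5 nM reaction, withdrawing aliquots at 0, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours. This timing is only a qualitative guide, and 90 hours may not reach completion.
2. Beside it, run 100 nM ACF, adding 15- and 30-second samples. This shows the likely destination sooner.
3. Carry wild-type nucleosomes and a tube without ATP through to the last day.
4. Measure centered, end and free DNA bands as shares of each lane. ATP-dependent free DNA can be a real product.
5. Call the reaction finished only if, say, 17 and 90 hours match and resemble the 100 nM result. Otherwise, state just the direction. Test any stall with fresh ATP or enzyme in separate aliquots.
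6. Map the product by histone-DNA cross-linking, since the two ends comigrate.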